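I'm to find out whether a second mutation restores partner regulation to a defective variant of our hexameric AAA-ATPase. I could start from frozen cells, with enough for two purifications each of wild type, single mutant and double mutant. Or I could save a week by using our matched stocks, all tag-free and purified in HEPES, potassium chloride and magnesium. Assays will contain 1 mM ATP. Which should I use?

The stocks appeal because they share one history. But proteins with different needs won't be equally well served by any one protocol, and I'd read the shortfall as biology. I remember that the human P2X7 receptor, extracted by the rodent recipe, can lack whole domains in its structural map simply because it needs more sterol additive.

What my stocks all lack is nucleotide. In at least one such ATPase, that can make a partly effective suppressor look useless, so I might discard a real rescue. It can also conceal a defect. ADP may steady fragile variants, though that's unproven, and brief exposure to ATP doesn't wipe out the purification history.

Frozen cells, then. I'll divide all three lots before lysis, and run one set without nucleotide and one with 1 mM ADP right through gel filtration. I'll quantify by Bradford, bring all assays to the same final ADP, and measure rates without partner and with saturating partner. I'll compare within each condition, repeat with independent preparations, and report both outcomes.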